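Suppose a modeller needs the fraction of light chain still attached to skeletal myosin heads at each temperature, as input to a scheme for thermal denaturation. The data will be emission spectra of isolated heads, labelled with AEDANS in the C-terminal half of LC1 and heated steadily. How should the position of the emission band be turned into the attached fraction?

Begin with what the detector adds together. Allow three populations of labelled chain: normally bound (N), released (R), and attached with the dye buried (B). Each has a fraction f, a brightness q and an intensity-weighted mean wavelength λ. Because their spectra add, the observed mean is

λ = (fN qN λN + fR qR λR + fB qB λB) / Q,

where Q = fN qN + fR qR + fB qB. Subtracting λN gives

Δλ = [fR qR (λR − λN) + fB qB (λB − λN)] / Q.

The usual reading assumes that λR exceeds λN, so only burial could make Δλ negative. But free LC1 emits about 5 nm bluer than bound LC1. Both terms can therefore be negative, and one shift cannot determine two unknown fractions. The attached fraction, 1 − fR, does not follow from the curve.

The equation dictates the procedure.

1. Remove unreacted dye, which would add a fourth, redder population.
2. Obtain λR and λN from repeated spectra of free chain and unheated heads, matched in label site, buffer and temperature. Use equal label concentrations to compare brightness.
3. Heat the free chain alone, since λR may vary with temperature.
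4. If λR never falls below λN, release alone cannot make Δλ negative, so look for burial or aggregation. If it ever does, keep both terms. This fixes the possible sign of the release term without showing that release occurs.
5. In that case, obtain fR independently and test whether the release term reproduces the step's timing and size. Pelleting cannot supply the timing, because it requires prior aggregation, and soluble light chain does not show that fB is zero.

Convert the step into an attached fraction only if that test succeeds. Otherwise, give the modeller a transition in the dye's environment, with release and burial unresolved.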